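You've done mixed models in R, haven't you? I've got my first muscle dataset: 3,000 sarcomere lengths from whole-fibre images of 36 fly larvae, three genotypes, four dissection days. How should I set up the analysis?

I'd use a linear mixed model with larva as the biological replicate, so your sample size is 36. Make one row per sarcomere, with genotype, day, larva and fibre as factors, and give every larva a unique ID.

```r
library(lmerTest)
library(emmeans)
m <- lmer(length ~ genotype + day +
            (1 | larva/fibre), data = d)
anova(m)
e <- emmeans(m, "genotype", lmer.df = "satterthwaite",
             lmerTest.limit = nrow(d))
summary(pairs(e), infer = TRUE)
```

Day is fixed because four levels estimate a variance poorly. With only one fibre per animal, use `(1 | larva)`.

- Tabulate larvae by genotype and day first. A genotype dissected only on its own days cannot be separated from day effects.
- Add muscle identity as a fixed effect if you sampled different muscles.
- Smaller larvae can have shorter sarcomeres, mimicking a genotype effect. This may not hold everywhere, so plot sarcomere against fibre length within genotypes. If they correlate and sizes overlap, add `fibre_length` as a covariate. Report both fits, since genotype may itself change fibre length.
- Inspect `plot(m)`, and log the lengths if spread rises with the mean. Values near double the usual length often mean a missed Z-disc, so check those images.
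- If the fit is singular because fibre variance is zero, drop that level.

As a cross-check or fallback, average by fibre, then by larva, and fit `lm(length ~ genotype + day)` to those 36 means. It should broadly agree. Plot the same means coloured by day, and report genotype differences in µm with the Tukey-adjusted confidence intervals.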